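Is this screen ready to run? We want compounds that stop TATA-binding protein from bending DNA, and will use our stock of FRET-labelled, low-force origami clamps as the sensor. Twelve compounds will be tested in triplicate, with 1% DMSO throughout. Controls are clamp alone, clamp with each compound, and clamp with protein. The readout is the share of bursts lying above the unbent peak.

Best answer: Look at how you define complete inhibition. Your baseline has no protein, whereas a fully inhibited sample still contains protein alongside the sensor's framework. If those two jointly produce a signal, none of your controls can separate it from the activity you want.

TATA-binding protein and origami do produce one, a population at roughly E = 0.4–0.5 whose cause is unknown. Your threshold counts it as bending. For illustration, if it made up 10% of events, a true bent fraction of 15% would read as about 24%. Provided it persists with compound present, your best inhibitors would look incomplete, and you might drop them.

Add a short pilot first. Measure the same labelled promoter with no origami, with and without protein, using the screen's buffer, DMSO, concentrations and burst selection. Run a cut-spring, zero-force clamp too. If the duplex lacks the middle population while both clamps show it equally, replace the threshold with a fit: unbent, bent, and a nuisance Gaussian whose area is fixed across normalised histograms. Score each compound by A_bent/(A_bent + A_unbent). Watch the residuals as you go, and if a compound changes the middle density, retest it on the duplex instead of forcing the fixed area on it.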